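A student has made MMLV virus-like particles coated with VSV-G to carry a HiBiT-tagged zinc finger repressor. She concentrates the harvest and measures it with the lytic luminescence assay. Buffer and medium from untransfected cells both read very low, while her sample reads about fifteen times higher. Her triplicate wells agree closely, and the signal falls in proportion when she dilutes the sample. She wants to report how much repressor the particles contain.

MMLV particles bearing VSV-G can produce light in the lytic HiBiT assay even when nothing in them is tagged. Her reading may therefore contain both tag signal and particle background.

**Question 1. Do her present data show that the repressor is there?**

They do not. Neither blank contains these particles, so neither can reveal their contribution. Particle background can also replicate tightly and dilute linearly. It would cause only about a 1% error in a sample reading a hundredfold above untagged particles, but it could be the whole signal from a poorly packaged repressor. Its cause is unproven, and she must measure its size in her own system.

**Question 2. What should she measure and calculate?**

She should make about three independent preparations carrying the repressor without its tag, alongside tagged particles, and concentrate them all identically. Next, she measures particle content by p30 capsid ELISA. She reads both types undiluted, diluted tenfold and diluted a hundredfold, on one plate with buffer and standards. After subtracting buffer, she uses readings in the linear range to calculate:

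S = T − U × (Pt/Pu)

Here S is specific signal, T and U are the tagged and untagged readings, and Pt and Pu are their particle inputs. If her tagged well holds twice as much p30, for example, she subtracts twice the untagged reading.

**Question 3. What may she then report?**

If S exceeds three standard deviations of the untagged preparations at that input, she may convert it to an amount using the standard curve. Otherwise, she reports the repressor as undetected above particle background. A weak positive needs independent confirmation, such as an immunoblot. Saying that the repressor is packaged also requires protease protection or fractionation, again with untagged controls, because background from internal proteins could look like protected cargo.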